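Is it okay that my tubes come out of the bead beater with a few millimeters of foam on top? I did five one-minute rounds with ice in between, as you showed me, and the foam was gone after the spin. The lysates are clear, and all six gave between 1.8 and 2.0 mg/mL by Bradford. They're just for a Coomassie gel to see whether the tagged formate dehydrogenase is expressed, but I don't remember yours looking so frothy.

Yes, that's fine. A few millimeters of foam is normal after bead beating, because shaking whips air into a protein solution, and the amount varies with headspace and buffer. Yours collapsed in the spin and left clear lysates with very consistent protein concentrations, so go ahead with the gel.

Load about 15 to 20 micrograms per lane, which is roughly 10 microliters of each lysate plus sample buffer, after five minutes at 95 degrees. Run an empty vector or uninduced control alongside if you have one, since that makes an extra band at the tagged protein's size much easier to spot. Keep the pellets until you've seen the gel, so you can check the insoluble fraction if the band is missing.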